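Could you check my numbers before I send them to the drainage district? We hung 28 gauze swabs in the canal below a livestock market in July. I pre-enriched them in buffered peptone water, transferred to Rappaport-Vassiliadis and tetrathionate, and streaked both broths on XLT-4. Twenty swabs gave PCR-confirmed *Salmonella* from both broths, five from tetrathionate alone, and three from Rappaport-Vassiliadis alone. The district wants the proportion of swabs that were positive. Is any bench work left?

Report 28 of 28 swabs positive, with no further culture. Extra work is needed when a surface water sample comes up empty in both broths, since its pre-enrichment may still yield *Salmonella* if streaked straight onto XLT-4. Your three groups add up to all 28 swabs, so you have no such sample. One confirmed isolate by either route makes a swab positive, and another plate could not change your total. Give the district the figure of 100%, along with the location, July dates and culture method.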